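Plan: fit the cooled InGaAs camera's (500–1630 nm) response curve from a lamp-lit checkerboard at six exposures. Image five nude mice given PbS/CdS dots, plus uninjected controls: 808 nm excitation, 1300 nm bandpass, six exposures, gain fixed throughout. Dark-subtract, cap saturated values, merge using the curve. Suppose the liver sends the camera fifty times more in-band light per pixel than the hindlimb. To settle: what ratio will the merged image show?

Response-curve merging was developed for film and silicon cameras viewing static, visible scenes. It assumes that pixel value follows one monotonic function of light multiplied by exposure time, that saturated pixels can be recognized, and that the scene stays constant between frames.

The first question is whether a curve fitted under a broadband lamp applies at 1300 nm. InGaAs sensitivity varies with wavelength, but this determines how many electrons are collected, while the curve's shape comes mainly from how the readout converts that charge into counts. With gain fixed, changing the spectrum introduces essentially a scale factor. Liver and hindlimb are seen through the same bandpass, so that factor cancels.

The second concerns dark signal, which is much larger in InGaAs than in silicon, even with cooling. Exposure-matched darks remove the offset, but subtraction also lowers the apparent saturation ceiling as exposure lengthens. If clipped liver pixels were then treated as valid, they would pull the ratio down, possibly substantially. The planned capping step deals with this as long as it follows each exposure's ceiling and capped pixels receive zero weight, in both calibration and merging. A fiftyfold difference spans less than six stops, so a sensible six-exposure bracket should leave usable readings for both regions.

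Finally, the mouse is not perfectly static. However, these dots are photostable, redistribution after the initial bolus is slow compared with a bracket lasting seconds, and breathing mainly affects organ edges.

The merged image should therefore show a liver-to-hindlimb ratio of about 50:1, read from the linear radiance map before any display tone mapping. This is the ratio of light reaching the camera, which need not equal the ratio of dot concentrations.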